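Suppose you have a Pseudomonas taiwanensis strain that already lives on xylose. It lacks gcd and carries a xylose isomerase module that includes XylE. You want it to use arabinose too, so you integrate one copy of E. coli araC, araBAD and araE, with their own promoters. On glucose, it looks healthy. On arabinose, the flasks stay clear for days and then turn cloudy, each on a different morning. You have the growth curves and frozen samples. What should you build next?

Build the same strain with less in it. Keep araCBAD with its divergent promoter region, and leave out araE and its promoter. In this background, existing uptake is enough, and araE impairs growth even as one natively regulated copy. The likely reason, though unmeasured, is excess transporter once arabinose induces it. Your glucose control would miss that, and a stronger promoter could make it worse.

Now, why the different mornings? Each flask may be waiting for a mutant to take over. So streak out the late cultures, retest colonies on arabinose, and sequence the cassette in fast isolates from independent flasks. When stops or frameshifts keep landing in one gene, that is the gene to remove.

Make the change in the unevolved parent. Record lag separately from rate, the slope of ln(OD) against time, and accept the explanation only when both match the fast isolates. Do run that comparison, because results differ between laboratories. If the minimal cassette fails in your host, that is the time to try weak, graded transporter expression.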